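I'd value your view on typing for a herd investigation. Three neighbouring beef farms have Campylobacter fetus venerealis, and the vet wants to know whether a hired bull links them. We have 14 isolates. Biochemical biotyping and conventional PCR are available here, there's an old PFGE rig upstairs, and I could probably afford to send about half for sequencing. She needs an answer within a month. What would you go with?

I'd spend the money on whole genome sequencing. C. fetus venerealis is so clonal that unrelated isolates often share a biotype, PCR result and even PFGE pattern, and reviving the rig could eat your month.

This week, confirm all 14 by PCR, freeze single-colony stocks and get a quote for the lot, since small bacterial genomes may cost less than you expect. If seven is the limit, send two per farm from different animals, plus one from the bull. If he hasn't been sampled, ask for preputial scrapings now, but don't hold up the batch.

Request Illumina paired-end reads at about 50-fold coverage, with delivery within two to three weeks. Arrange a core genome SNP analysis, masking repeats and recombination, and include public genomes and any unrelated local strains your reference laboratory holds.

Isolates a few SNPs apart and clearly separate from that background would support a common source, while distinct lineages on each farm would argue against one. There is no firm cutoff, and neighbours can share a strain through straying stock, so the vet will need hire dates and breeding records to implicate the bull.

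If sequencing can't meet the deadline, ask a reference laboratory for SmaI PFGE, which is better at excluding a link than proving one.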